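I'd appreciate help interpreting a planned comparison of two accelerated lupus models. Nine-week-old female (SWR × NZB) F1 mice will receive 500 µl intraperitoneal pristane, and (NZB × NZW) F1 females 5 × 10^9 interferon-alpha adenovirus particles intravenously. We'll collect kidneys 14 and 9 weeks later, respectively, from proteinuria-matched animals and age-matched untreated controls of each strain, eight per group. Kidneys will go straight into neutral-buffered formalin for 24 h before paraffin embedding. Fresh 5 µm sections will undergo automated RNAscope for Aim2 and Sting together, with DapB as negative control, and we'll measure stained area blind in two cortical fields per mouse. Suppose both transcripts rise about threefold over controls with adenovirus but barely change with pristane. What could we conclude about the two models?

What am I measuring here? Stained area reflects probe-accessible RNA and the number of cells containing it. Degraded RNA could hide induction, and DapB only reports background. But prompt, identical 24-hour fixation and fresh sections suit RNAscope well. To erase a threefold rise, the pristane kidneys would have to lose about two-thirds of their signal relative to their own controls, consistently across mice. I see no reason for that. A Ppib probe would confirm integrity cheaply.

Could something else produce the rise? Infiltrating leukocytes express both genes, so more area may mean more immune cells as well as more RNA per cell. That could contribute substantially, but it would still be a real difference between the kidneys. Without any rise, I would see control-level dots above a blank DapB.

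I would conclude that, at similar proteinuria and these time points, cortical Aim2 and Sting transcripts rise in the adenovirus model and barely change in the pristane model, so comparable proteinuria need not involve their upregulation. That fits sustained interferon exposure, although strain, inducer and timing differ together, so I would attribute it to the models as a whole. It doesn't establish pathway activation or dependence, and CD45 co-staining would help locate the signal.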